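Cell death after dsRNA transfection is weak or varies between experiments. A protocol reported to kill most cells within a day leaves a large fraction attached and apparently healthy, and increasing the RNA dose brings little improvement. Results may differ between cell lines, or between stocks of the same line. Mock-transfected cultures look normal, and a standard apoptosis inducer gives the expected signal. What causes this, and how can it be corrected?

When extra RNA does not help and apoptosis is otherwise intact, the likeliest limit is weak dsRNA sensing, followed by uneven delivery. To distinguish them, transfect labelled dsRNA and stain for G3BP1 granules or phospho-PKR at four to six hours. Survival despite a widespread response points to death signalling or weak TLR3 sensing, which these stains miss, while few labelled cells points to delivery.

1. Sensor or adaptor levels are low. TLR3, TRIF, MDA5, PKR and OAS vary between lines and stocks. Prime overnight with 100 to 1,000 U/ml interferon beta, including an interferon-only control. Check TLR3 and TRIF even with transfected RNA, since lipid complexes pass through endosomes. In HeLa at least, full killing needs both TRIF to activate caspase-8 and PKR to deplete its inhibitor cFLIP by arresting translation. To test TLR3 signalling, add 5 µg/ml poly I:C without lipid and score nuclear IRF-3 at three hours, as this alone barely kills HeLa.
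2. Delivery is poor. Transfect at 50 to 70% confluence and titrate the lipid-to-RNA ratio, or change reagent.
3. The RNA is too short or degraded. Compare it with fresh high molecular weight poly I:C at 0.1 to 1 µg/ml.
4. Survival proteins are restraining caspase-8. If interferon-stimulated genes are induced but cells survive, try a Smac mimetic, or 1 to 2.5 µg/ml cycloheximide to lower cFLIP, with drug-only controls. Both can alter the mechanism of death.

If killing remains weak, obtain an authenticated, mycoplasma-free stock, ideally the one used in the original protocol. Bank it early and keep passage range and serum lot constant.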